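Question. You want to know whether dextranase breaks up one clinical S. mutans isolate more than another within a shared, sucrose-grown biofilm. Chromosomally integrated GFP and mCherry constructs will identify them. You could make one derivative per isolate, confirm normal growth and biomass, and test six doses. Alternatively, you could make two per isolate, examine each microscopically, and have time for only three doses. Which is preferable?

Model answer. Plasmid loss during growth would be a common concern, but these reporters are integrated.

The weakness lies in approving a modification by one property and then relying on another. A check on amount can pass while organization changes, and a modification unique to one group passes that change off as the group's own.

Here the response to enzyme may depend on starting structure. An mCherry construct can cause aggregation in one clinical S. mutans isolate and none beyond normal in another, although the frequency and cause are unknown. If such aggregates dispersed slowly, their isolate would be wrongly judged more resistant, however many doses were tested.

The second option is better, because matching growth and biomass does not show that a label is neutral. Give each isolate each reporter, and image the four untreated single-strain biofilms beside their parents with a common counterstain. Use three independent experiments and at least five stacks per sample. Discard derivatives that consistently differ from the parent by more than replicates do, then apply the three doses to a 1:1 mixture of an acceptable pair.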